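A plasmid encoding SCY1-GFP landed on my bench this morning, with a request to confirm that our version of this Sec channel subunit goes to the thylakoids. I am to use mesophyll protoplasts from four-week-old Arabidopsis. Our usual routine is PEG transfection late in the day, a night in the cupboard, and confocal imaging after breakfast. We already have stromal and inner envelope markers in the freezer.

The cupboard is the step to change. Without light, SCY1 can enter the chloroplast and sit in the stroma despite being very hydrophobic. I could end up blaming a perfectly good plasmid. A weaker proton motive force is the likely cause, although that is unproven.

I need donors on a reversed cycle of 12 hours light and 12 hours dark, so that my night is their day and more cells stay healthy. After co-transfecting the envelope marker and washing, I will make two dishes in W5. One goes under the lamps the plants grew with, and one goes in foil, both at 22 °C for 12 hours. Cells carrying the stromal marker get their own pair.

I will then measure Pearson correlations with chlorophyll and the envelope marker in around 16 cells per dish. A working fusion should give roughly 0.7 against chlorophyll when lit and around zero in foil, while the stromal marker stays distinct. That would confirm thylakoid association, with the foil dish showing import on its own.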